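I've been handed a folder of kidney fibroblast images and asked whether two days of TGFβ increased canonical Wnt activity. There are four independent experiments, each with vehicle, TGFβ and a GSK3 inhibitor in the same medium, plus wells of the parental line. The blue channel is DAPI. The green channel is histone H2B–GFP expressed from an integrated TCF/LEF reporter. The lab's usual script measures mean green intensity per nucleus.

Can I trust nuclear brightness after TGFβ? With a β-catenin stain I would hesitate, since these cells could build up the protein everywhere without activating Wnt transcription. I would then divide nuclear by cytoplasmic signal in each cell, after subtracting backgrounds, to cancel the general rise.

But my green signal is made by TCF/LEF-driven transcription, so its amount is the very thing I want. H2B holds it on chromatin whether the pathway is on or off. Dividing by an almost empty cytoplasm would only add noise.

I'll run the usual script. I'll segment on DAPI, check for saturation, subtract the nuclear background of the parental cells, and summarise each condition per experiment. Then I'll compare TGFβ with vehicle across the four pairs. The GSK3 inhibitor needs to give a clear increase before I believe a flat TGFβ result.

Labs get differing answers on whether TGFβ activates this pathway, so I won't assume a direction, and I'll suggest checking whatever I find against endogenous AXIN2.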